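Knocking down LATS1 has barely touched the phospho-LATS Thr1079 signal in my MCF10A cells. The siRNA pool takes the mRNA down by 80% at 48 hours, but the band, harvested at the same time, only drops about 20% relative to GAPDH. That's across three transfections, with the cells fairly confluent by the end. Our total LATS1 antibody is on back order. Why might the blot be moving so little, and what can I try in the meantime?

My best bet is that you're also detecting LATS2. Its Thr1041 site closely resembles LATS1 Thr1079, so these antibodies generally recognise both, and the proteins can run close together. LATS2 is also a YAP target, so it may rise when LATS1 falls.

Alternatively, LATS1 protein may be outlasting its mRNA, or confluence may be driving stronger phosphorylation of what remains. An unrelated band is less likely.

- Compare control, LATS1, LATS2 and combined siRNAs, at about 10 to 20 nM per pool with total siRNA matched. This is the most informative test, as a band that largely disappears only with both points to a shared signal.
- Harvest at 48, 72 and 96 hours, seeding for equal final density. A later drop with LATS1 siRNA alone suggests slow protein turnover.
- Run qPCR on your existing cDNA for LATS2, CTGF and CYR61 to look for compensation and YAP activation.
- Rerun leftover lysate on a long 6% gel, which may resolve LATS1 above the slightly smaller LATS2.

If the band survives a confirmed double knockdown, check that it disappears with lambda phosphatase, and try the Ser909 antibody, which also sees both paralogues. For a LATS1-specific answer, borrow a total antibody or order from another supplier, then immunoprecipitate LATS1 and blot for Thr1079.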